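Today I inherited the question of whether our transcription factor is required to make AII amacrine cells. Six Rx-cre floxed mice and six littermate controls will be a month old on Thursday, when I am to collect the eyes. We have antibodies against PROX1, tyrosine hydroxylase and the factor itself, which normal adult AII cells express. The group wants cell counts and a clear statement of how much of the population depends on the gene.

The answer depends mostly on counting where the gene is gone. Rx-cre can give full deletion nasally and a mosaic elsewhere, so routine dorsoventral sections would include escaped cells. For a cell-autonomous effect, observed fractional loss is roughly true loss times the fraction recombined. An absolute requirement would look like a halving in half-recombined tissue.

1. I will mark the dorsal pole before enucleation and label each eye left or right. I need both facts to find nasal.

2. Before selecting fields, I will stain oriented wholemounts for the factor, adding a Cre reporter if any mice carry one. The nasal bias has only qualitative support from one colony, so my own map takes priority. I will draw its boundaries from deletion, without regard to where AII cells are missing.

3. I will section one eye per mouse nasotemporally, keeping sections at or near the optic nerve head. Fully deleted nasal retina will be my primary comparison, against nasal control retina at equal eccentricity. Temporal counts get their own column.

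4. The other eye, as a wholemount, will give totals. I will count a central and a peripheral field of about 0.045 mm² in each quadrant and multiply mean density by retinal area. Since that total includes mosaic tissue, I will keep the quadrant values. Dopaminergic cells are too sparse for such fields and need a whole-retina count.

5. I will identify AII cells by their bright PROX1 nuclei beside the inner plexiform layer and confirm any loss with a second marker. A general amacrine stain could hide a selective deficit. Other types may be lost indirectly, so I will assess them in every quadrant.

6. Finally, I will co-stain leftover AII cells for the factor. Those that have it escaped Cre. Only those without it show that an AII cell can persist in its absence.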